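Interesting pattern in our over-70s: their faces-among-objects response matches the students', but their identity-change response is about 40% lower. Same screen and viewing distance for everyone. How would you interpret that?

I'd read it as reduced sensitivity to differences between faces, but I wouldn't attribute it to ageing face mechanisms until you've checked eyesight. Detecting a face survives considerable blur, whereas telling identities apart needs finer detail. The same screen doesn't give the same retinal image to people with lower contrast sensitivity, early cataract or glasses wrong for that distance. The preserved categorisation response makes general inattention or weaker scalp signals less likely.

Measure acuity at the screen distance and contrast sensitivity, and see whether they predict identity amplitude within the older group. Ask about varifocals, which can blur a screen viewed straight ahead. Then retest a subset of both groups with proper correction and faces about 1.5 times larger. Make sure that brings them to at least about 7 degrees tall, since smaller faces weaken the identity response even in young adults. If the gap narrows, and mild blur reproduces the pattern in students, vision is probably contributing.

If it persists, a real decline in individuation is plausible and fits the behavioural literature. Comparing your usual rate with 3 to 4 Hz tests whether they simply need longer per face, while adding older faces tests whether young models favour the students. A face matching task would show whether the reduction matters behaviourally.

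Before claiming selectivity, test the group by paradigm interaction on a proportional scale, using bilateral electrodes, since the two responses differ in size and lateralisation may change with age.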